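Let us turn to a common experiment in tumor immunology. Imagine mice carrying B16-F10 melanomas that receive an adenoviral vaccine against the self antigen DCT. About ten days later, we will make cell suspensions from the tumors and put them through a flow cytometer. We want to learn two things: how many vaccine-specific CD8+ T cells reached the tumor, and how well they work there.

In these tumors, fewer cells bind DCT tetramer than make IFN-γ when given DCT peptide. The likely reason is that cells with sparse or low-affinity receptors stain poorly but can still answer a large dose of peptide.

Think about what that does to the familiar calculation, IFN-γ-positive cells divided by tetramer-positive cells. The denominator is too small, so the population looks fully functional. Yet these responders are impaired. They need more peptide than their counterparts in blood or spleen, each makes less IFN-γ, and fewer degranulate.

So we divide every sample three ways. One part gets tetramer, one gets peptide, and one gets no peptide, giving a background to subtract. We show the two counts next to each other, calling neither the true total.

For function, we look inside the IFN-γ-positive gate at cytokine brightness, TNF-α and CD107a. We also titrate peptide in tenfold steps, scale each sample to its own response at 1 µg/mL, and confirm a plateau. Make those measurements in tumor and spleen, and base your verdict on the difference.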